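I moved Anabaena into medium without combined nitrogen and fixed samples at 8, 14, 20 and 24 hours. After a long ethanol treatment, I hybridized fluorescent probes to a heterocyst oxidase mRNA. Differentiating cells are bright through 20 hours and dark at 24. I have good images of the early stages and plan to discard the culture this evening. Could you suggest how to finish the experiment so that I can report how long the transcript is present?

Keep the culture, and fix another sample near 48 hours. With extended ethanol permeabilization, heterocysts can go blank at about one day and label again at about two. The new envelope probably keeps probes out, then becomes leakier with age. Stopping now could make a temporary loss of access look like the end of expression.

Add intermediate samples, perhaps at 30, 36 and 42 hours, because the onset of recovery is unknown. Process them all identically.

Classify cells without looking at the probe channel. Proheterocysts have reduced pigment fluorescence, while mature heterocysts also have a thick envelope in brightfield. This keeps you from dismissing late positives as newly differentiating cells. Report the fraction labeled in each class at each time, using unprobed cells of the same stage as background.

Before interpreting the 24-hour blank, test access with a ribosomal RNA probe and measure the mRNA independently, for example by RT-qPCR.

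These timings rest on one strain and protocol, so confirm them in your culture. Cells that regain signal may also represent only an aging subset.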